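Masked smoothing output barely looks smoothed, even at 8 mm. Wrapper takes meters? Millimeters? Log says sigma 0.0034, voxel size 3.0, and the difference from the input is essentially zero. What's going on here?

It looks like your kernel width is in meters while your voxel size is in millimeters. An 8 mm FWHM corresponds to a sigma of 8 / 2.355 = 3.4 mm, or 0.0034 m, exactly what the log shows. Against a voxel size of 3.0, that is about 0.001 voxels, so the neighbors get no weight and you get your input back.

Check what you passed. If it was 0.008, the wrapper almost certainly wants millimeters, so pass 8. If it was 8, something inside divides by 1000, so find that conversion in the wrapper or its config and remove it. Passing 8000 should confirm this, but I wouldn't leave that in the pipeline. After the fix, the log should show a sigma of about 3.40 mm, or 1.13 if it reports voxels.

Also check what the underlying function expects. SciPy's gaussian_filter takes sigma in voxels (1.13 here, and zero along time for 4D data), fslmaths -s takes sigma in millimeters (3.40), and SPM and nilearn take FWHM in millimeters (8). Giving SciPy 3.40 would silently smooth by 24 mm.

To verify, smooth an image of zeros with a single 1 well inside a large mask. The six face neighbors should each be about 68 percent of the new center value. Then smooth an image of ones with your real mask, which should stay at 1 everywhere inside. If the edges dim, the wrapper needs to smooth the masked data and divide by the smoothed mask.

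If the wrapper is awkward to fix, AFNI's 3dBlurInMask with -FWHM 8 and your mask does the same job. Either way, rerun anything already processed with these settings, since it is effectively unsmoothed, and add an error for any nonzero sigma below about 0.1 voxels so this can't pass silently again.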